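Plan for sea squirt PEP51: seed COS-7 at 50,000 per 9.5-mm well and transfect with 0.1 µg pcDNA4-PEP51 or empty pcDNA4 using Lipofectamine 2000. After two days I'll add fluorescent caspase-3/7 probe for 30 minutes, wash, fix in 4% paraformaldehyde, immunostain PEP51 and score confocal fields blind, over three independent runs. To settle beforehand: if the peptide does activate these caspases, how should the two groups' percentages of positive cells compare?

The comparison depends on what the two groups share apart from the peptide. Lipofectamine and plasmid DNA can stress cells and activate caspases, so expect some positives with empty vector. However, both groups receive the same lipid and DNA dose, and 0.1 µg is modest for a well this size. To hide a real effect, transfection would have to kill much of the culture, which is unlikely in COS-7 under these conditions. To create a false one, the plasmid preparations would have to differ appreciably in toxicity, which is also unlikely if you purify them the same way.

Apoptotic cells also round up and detach, so washing could remove some of the positives. That would shrink the difference, but erasing it would require nearly all the responding cells to be lost before scoring. Expression and death are asynchronous, so at two days you should still catch attached cells with active caspases. Wash gently and note any excess of floating cells.

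If PEP51 activates caspase-3/7, the PEP51 wells should show a higher percentage of probe-positive cells than the empty-vector wells, which should have a low but nonzero background. The whole-well difference will be diluted by untransfected cells. As a rough illustration, with 5% background, 40% transfection and activation in an additional 30% of expressing cells, you would see about 17% against 5%. Use all scored cells as the denominator in both groups, then check that the extra positives are concentrated among cells staining for PEP51.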